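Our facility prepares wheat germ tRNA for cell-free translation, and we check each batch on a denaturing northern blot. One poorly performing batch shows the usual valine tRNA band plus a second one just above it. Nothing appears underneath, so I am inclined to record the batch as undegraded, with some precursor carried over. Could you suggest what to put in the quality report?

Hold off on "undegraded", because a tRNA can lose nucleotides and run more slowly. Threonine tRNA from starved Trypanosoma brucei does this on 8% polyacrylamide, 7 M urea gels, where the form missing its three-nucleotide CCA tail sits above the complete molecule. Whether wheat valine tRNA behaves similarly needs testing.

Incubate an aliquot with CCA-adding enzyme, CTP and ATP, and run it beside a no-enzyme control. If the upper signal drops into the usual band, your batch has incomplete tails. Base the report on that test of the ends.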